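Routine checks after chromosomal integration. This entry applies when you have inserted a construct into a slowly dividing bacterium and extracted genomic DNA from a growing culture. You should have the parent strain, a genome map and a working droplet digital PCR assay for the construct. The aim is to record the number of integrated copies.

1. Choose a single-copy reference within 10 kb, outside the homology arms and vector. Replication can make one origin-proximal insert read roughly 1.5 against the terminus, even with doubling times approaching two days.
2. Duplex the assays and report λ_insert/λ_neighbor, where λ = −ln(negative droplets/total droplets). Neighbors replicate together, so the bias cancels.
3. Measure native site/neighbor in stage-matched parent cultures to define one copy.
4. Measure neighbor/terminus in the parent too. Evidence across species is limited, and borrowed fork speeds can hide a substantial bias.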